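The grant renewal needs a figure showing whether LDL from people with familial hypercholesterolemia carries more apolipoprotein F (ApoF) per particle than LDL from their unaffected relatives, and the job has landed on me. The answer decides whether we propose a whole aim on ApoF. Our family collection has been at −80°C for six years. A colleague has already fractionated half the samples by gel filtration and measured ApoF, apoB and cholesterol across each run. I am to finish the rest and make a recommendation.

A quick ratio of ApoF to apoB in the LDL fractions would put both groups near zero, and I might drop the aim over a freezer artifact. ApoF dissociates from LDL during long storage at −80°C and then elutes at about 96 kDa. Fresh plasma lacks that peak, and the 470 kDa HDL-associated pool appears stable, so I can assign the released protein to LDL. After six years it should make up most of my numerator.

1. I'll measure lipids in the remaining plasma before passing it through a 0.45 µm filter, which can remove up to half the triglyceride.
2. I'll load 250–500 µL on two Superose 6 columns in tandem and collect 1 mL fractions.
3. I'll assay ApoF in every fraction from ahead of LDL to beyond albumin, and make sure my colleague's readings extend that far.
4. Cholesterol will mark LDL, and size standards will mark 96 kDa. I'll cut the three ApoF peaks at their valleys and sum concentration times volume in each.
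5. I'll calculate **original LDL-bound ApoF = LDL peak + 96 kDa peak**, omitting the 470 kDa peak. Dividing by the volume loaded gives the plasma concentration.
6. For the figure, I'll divide the summed moles of ApoF by the moles of apoB in the entire LDL peak. The released protein came from all the LDL, so using only the central fractions' apoB would inflate the ratio.
7. I'll compare the three-peak total with unfractionated plasma, looking for losses below about 10%.

Before recommending anything, I need to verify that patients and relatives were banked at similar times. The legend will call the values reconstructions. Because the approach rests on few samples from one laboratory, I'll keep our claim at the group level and run a fresh draw to confirm that it gives no 96 kDa peak on our columns.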